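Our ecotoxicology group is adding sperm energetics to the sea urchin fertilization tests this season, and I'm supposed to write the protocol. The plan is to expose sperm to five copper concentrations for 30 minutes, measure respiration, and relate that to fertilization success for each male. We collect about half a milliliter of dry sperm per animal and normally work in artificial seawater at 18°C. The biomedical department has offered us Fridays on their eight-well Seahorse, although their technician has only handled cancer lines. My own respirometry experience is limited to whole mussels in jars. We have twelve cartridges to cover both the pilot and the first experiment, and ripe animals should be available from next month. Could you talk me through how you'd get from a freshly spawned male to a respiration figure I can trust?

I'd first establish whether their Seahorse can hold 18°C. It has no active cooling and runs well above ambient, so ask the technician and Agilent about cold room operation. If that's impractical, borrow a water-jacketed oxygen electrode or optical microchambers, since warmer measurements won't match your fertilization tests. Otherwise, allow three cartridges for piloting this:

1. Hydrate the cartridge on Thursday, and coat the wells with poly-L-lysine. Try Cell-Tak if attachment is poor.
2. Keep sperm dry on ice, count them and check motility. Dilution activates respiration, so standardize the time from dilution to reading.
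3. Use the first cartridge to try 0.3, 1 and 3 million sperm per well in duplicate, in artificial seawater at pH 8.0. Choose a density where respiration scales with number and oxygen recovers between readings.
4. Expose sperm for 30 minutes at a fixed density, since cell number affects available copper. Avoid EDTA, Tris and BSA, which bind it, and measure dissolved copper.
5. Split each suspension between respiration and fertilization. Use a sperm to egg ratio giving about 80% control fertilization, so excess sperm don't mask toxicity.
6. Spin the plate at about 300 g for two minutes, top up to 180 µL with matching exposure water, and inspect coverage before and after the run.
7. Take three or four readings, then inject rotenone and antimycin A, starting at 1 µM each. Subtract the residual rate and report pmol oxygen per minute per million sperm. Ask Agilent about correcting for seawater's lower oxygen solubility.

Use the second cartridge for six identical wells, aiming for a CV below about 15%, and the third to check your copper range.

With two blanks, a control and five concentrations fill a plate. That gives you eight males, one per cartridge, plus a spare. Randomize positions and analyze dose response with male as a random effect. If replicates are noisy, run a control and two concentrations in duplicate.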